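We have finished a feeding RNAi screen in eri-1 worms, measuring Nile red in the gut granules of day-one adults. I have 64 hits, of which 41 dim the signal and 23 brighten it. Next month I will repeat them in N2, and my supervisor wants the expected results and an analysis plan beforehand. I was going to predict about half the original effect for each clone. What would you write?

Each value in your screen sums the consequences of depleting a gene, to some depth, in every tissue that RNAi reached. In N2, depletion is usually shallower and neurons largely escape. If tissues oppose each other, or partial and severe loss act differently, the sign can change. Halving every effect cannot predict that.

Write that many hits will weaken and a handful may reverse, some strongly. One in twenty is a rough guide, though evidence is thin and both explanations are untested.

Run the strains together at matched stages, with pgp-2 and glo-3 as dimming controls. Calculate log2(knockdown/empty vector) within each strain and test two-sided. Plot N2 against eri-1 with the identity line and both zero axes, then label hits retained, weakened, unresolved or reversed. Reversal requires confidence intervals on opposite sides of zero.

Repeat reversals independently and inspect the images for arrest, small size or gut damage. Then dilute those clones with empty-vector bacteria in eri-1. Recovering the N2 direction implicates depth. Otherwise, compare gut-restricted with neuronal knockdown. Check a mutant before assigning a regulatory role.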